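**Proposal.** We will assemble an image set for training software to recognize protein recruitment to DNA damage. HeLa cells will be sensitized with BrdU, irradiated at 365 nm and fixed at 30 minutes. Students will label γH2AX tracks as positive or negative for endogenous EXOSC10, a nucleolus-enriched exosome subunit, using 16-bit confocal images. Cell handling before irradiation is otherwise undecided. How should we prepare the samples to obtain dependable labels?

**Review.** The labels require people to spot a local increase in a protein whose resting distribution is already very uneven. Where one compartment holds most of the material, it draws both the eye and the display range, and probably leaves little to accumulate anywhere else. True events get recorded as absences.

Your students would see striking nucleoli and mark many real EXOSC10 stripes as negative. The software would then be trained on their mistakes.

Prepare the cells so that EXOSC10 is already in the nucleoplasm when the laser fires. One hour in 40 nM actinomycin D achieves this by preferentially inhibiting RNA polymerase I, and makes the stripes prominent. Verify the redistribution in unirradiated cells, and keep a separately marked drug-free set, since stripe intensity may differ after treatment.

The concentration needs to be fixed in your protocol. Recruitment appears to depend on polymerase II, and a dose such as 8 µM impairs it, depriving you of positive examples. Use 40 nM for every training dish, including in its imaging medium.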